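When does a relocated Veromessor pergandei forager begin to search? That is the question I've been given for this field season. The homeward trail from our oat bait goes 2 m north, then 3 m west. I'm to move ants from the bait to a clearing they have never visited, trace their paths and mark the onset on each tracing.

I mustn't put the mark at the first corner in the tracing. These ants should swing roughly west after only 1 to 1.5 m, and scatter after turning again. Direction is therefore my test of retracing, however short the northward run.

I'll trace for five minutes and cut at turns above 60° that persist for 20 cm or more. Then I'll Rayleigh-test the second segments and compare their mean heading's 95% confidence interval with west. A westward match gets scored as reorientation, and my mark for probable search goes where paths scatter or head back towards release.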